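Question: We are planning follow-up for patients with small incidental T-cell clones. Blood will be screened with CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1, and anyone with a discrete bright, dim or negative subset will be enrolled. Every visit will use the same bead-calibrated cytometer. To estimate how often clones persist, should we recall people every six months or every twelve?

Best answer: Instrument drift would ordinarily be the worry, but your bead calibration addresses it.

The interval matters less than an entry rule that accepts an intermediate reading from a single yes-or-no stain. Such a reading doesn't establish which class the cells belong to, and seeing it again later doesn't either.

For unknown reasons, TRBC1-only staining commonly creates dim subsets in benign blood. You would therefore enrol people with no demonstrated clone. If their subset vanished, you would record regression, and if it recurred, persistence. Neither schedule could reveal the mistake.

Treat a dim subset as indeterminate, and book a confirmation step before enrolment. Stain TRBC1 and TRBC2 together, gate the suspect αβ population on other markers, and acquire at least 200 events from it. Enrol when the TRBC2:TRBC1 ratio is below 0.18 or above 5.7, or when an independent clonality assay confirms the clone. Start the follow-up clock from that result.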